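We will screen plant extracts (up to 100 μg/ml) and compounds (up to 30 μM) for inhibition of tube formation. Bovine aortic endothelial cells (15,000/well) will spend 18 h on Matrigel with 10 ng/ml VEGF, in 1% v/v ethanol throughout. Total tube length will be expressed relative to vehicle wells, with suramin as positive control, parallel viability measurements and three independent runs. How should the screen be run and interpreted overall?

Your readout measures how much of the cell population stretches into visible, connected cords. That requires living cells that attach, move and pull on the gel. With no inhibitor present, treated wells should form the same mesh as vehicle wells and score near 100%.

Ethanol at 1% is about 170 mM, enough to influence endothelial behaviour. However, every well contains it, so a moderate shift in baseline is absorbed by your normalisation. It would have to nearly abolish the network, or interact strongly with a particular sample, to change your conclusions. Neither is likely, and a good vehicle mesh with clear suramin inhibition shows that the assay has a usable range.

Dead or detached cells would also give short tubes, which your parallel viability measurements address. Coloured or reducing extracts can inflate tetrazolium or resazurin signals and hide toxicity, so wash before reading and include cell-free extract blanks if you use those assays. This should affect only some samples, and rounded, fragmenting cells would be apparent in the photographs.

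Run the screen as planned, with vehicle and suramin on each plate, matched ethanol, and viability measured at the same doses and 18 hours. Reasonable hit criteria are a reproducible reduction in tube length of about 50% or more with viability above roughly 80%. Follow hits with dilution series, favouring those that inhibit well below their toxic concentrations, and classify parallel losses of tubes and viability as cytotoxicity. The remaining hits are inhibitors of endothelial tube formation in vitro, and assigning them to VEGF signalling would need a follow-up such as VEGFR2 phosphorylation.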